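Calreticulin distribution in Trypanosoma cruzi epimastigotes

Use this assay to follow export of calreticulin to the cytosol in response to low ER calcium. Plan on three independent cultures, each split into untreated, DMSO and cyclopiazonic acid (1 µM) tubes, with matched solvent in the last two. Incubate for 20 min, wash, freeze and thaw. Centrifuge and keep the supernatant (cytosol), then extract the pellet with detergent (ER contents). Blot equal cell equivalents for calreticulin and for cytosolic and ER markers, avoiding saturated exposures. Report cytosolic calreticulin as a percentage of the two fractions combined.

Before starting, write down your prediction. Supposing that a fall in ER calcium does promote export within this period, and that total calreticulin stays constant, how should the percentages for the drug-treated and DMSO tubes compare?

The ER holds its calcium by pumping continuously against a leak. Cyclopiazonic acid inhibits the pump, so the store runs down. Freezing and thawing then releases soluble cytosolic protein, while most luminal protein stays in the pellet until detergent is added. Any calreticulin exported during the incubation is therefore counted in the supernatant.

Calcium leaving the ER also raises cytosolic calcium, which could itself influence export. That matters if you later want to establish which calcium change is the trigger. Here, however, we have supposed that low ER calcium promotes export, so the cytosolic rise would have to oppose and cancel that effect to alter the prediction, and there is no particular reason to expect this.

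Predict a higher percentage of cytosolic calreticulin in the drug-treated tube than in the DMSO tube from each culture, with a matching fall in the ER share. The untreated and DMSO values should be similar, and both markers should keep their usual distributions. The size of the increase depends on how much is exported in 20 minutes.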